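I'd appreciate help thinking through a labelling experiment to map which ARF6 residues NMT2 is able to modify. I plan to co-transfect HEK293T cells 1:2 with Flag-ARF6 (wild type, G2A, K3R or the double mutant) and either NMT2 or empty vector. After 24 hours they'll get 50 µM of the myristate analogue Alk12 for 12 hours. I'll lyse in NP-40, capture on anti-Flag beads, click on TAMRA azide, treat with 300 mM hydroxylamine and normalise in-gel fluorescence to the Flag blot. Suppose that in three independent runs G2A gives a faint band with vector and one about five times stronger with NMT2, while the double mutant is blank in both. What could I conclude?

If this pattern led you to the wrong residue, the likeliest hidden step would be inferring the attachment site from a mutation. K3R might spoil recognition by NMT2, so that the double mutant loses a label that actually sits elsewhere. But that requires another acceptor in G2A. NMT strongly discriminates against an N-terminal alanine, and hydroxylamine removes cysteine thioesters, whereas the lysine 3 side chain offers an unhindered, glycine-like amine right beside the usual site. Arginine is also a conservative replacement, and good labelling of your K3R single mutant would show that the enzyme still recognises that sequence. A co-captured myristoylated protein is similarly unlikely, since it should also appear with the double mutant.

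The other thing the controls cannot fully see is whether abundant NMT2 drives a reaction that is normally rare. It may well increase it, but you are asking which residues NMT2 is able to modify, so even a forced reaction answers the question. The faint, lysine-dependent band with vector also suggests that endogenous enzyme can do it. Overexpression would matter if you claimed substantial modification of native ARF6, where glycine 2 is available as well.

Provided the double mutant is comparably present on the Flag blot, you could conclude that NMT2 promotes hydroxylamine-resistant, lysine 3-dependent acylation of ARF6 in cells, which is good evidence that it can myristoylate lysine 3. Labelling of K3R alongside the blank double mutant would identify glycine 2 as the other acceptor, with no further site detectable in these constructs. The fivefold increase describes relative labelling of G2A, and does not give the fraction modified or show that wild-type molecules carry both chains. Mass spectrometry and a purified-enzyme reaction would formally establish the linkage and direct transfer, but your mapping interpretation is sound as planned.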